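When does a label stop identifying its owner? Immunologists trained on mice expect the surface protein CD4 to be absent from B cells. In rat spleen, however, most B cells of the marginal zone display it. A count of CD4-positive lymphocytes then credits T cells with members of another lineage.

Chromatin biologists often locate the silencing complex HUSH through one component, MPP8. But MPP8 also reaches the genome with other partners, so its signal can climb at sites that HUSH is leaving. The mechanisms differ, but in each case a signal with several sources is assigned to one.

**Worked case**

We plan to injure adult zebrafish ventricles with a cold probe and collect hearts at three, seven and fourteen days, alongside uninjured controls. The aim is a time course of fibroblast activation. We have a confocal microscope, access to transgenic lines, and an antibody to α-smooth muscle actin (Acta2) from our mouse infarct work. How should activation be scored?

The antibody would bring a mouse assumption with it, as CD4 does. If other cells make Acta2, the count could rise independently of fibroblasts, much as MPP8 rises without HUSH, and we would draw another population's time course.

After resection, this danger is real: broad metalloproteinase inhibition adds interstitial Acta2-positive cells that lack a col1a2 fibroblast reporter. Separately, fibroblasts in resected hearts activate without detectably raising acta2. Counts in that model justify neither "activated fibroblast" nor "myofibroblast-like". Whether cryoinjury behaves alike must be checked.

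Use a col1a2 or tcf21 reporter, adding fli1a to distinguish endocardium, which also transcribes col1a2. Stain for Acta2 and nuclei, omit vessel-associated cells, and score about 650 cells per heart. At each time, divide double-positive cells by all Acta2-positive cells to obtain the fibroblast share. Build the activation curve itself from fibroblast abundance and from postnb and fn1a/b expression within those cells.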